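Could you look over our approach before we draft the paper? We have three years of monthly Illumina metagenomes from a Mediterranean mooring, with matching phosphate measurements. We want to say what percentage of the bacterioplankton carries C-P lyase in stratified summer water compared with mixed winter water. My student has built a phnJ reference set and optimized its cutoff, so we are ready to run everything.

Run phnI and phnM with phnJ, and make the seasonal claim only if their abundances, source organisms and seasonal changes coincide. Optimized cutoffs can still leave phnJ some tenfold above a partner. The likely cause, stray matches, matters most when carriers are scarce, so your contrast could shrink or flip.

1. Divide each gene's length-normalized hits by its mean copy number in carriers and by the average length-normalized hits of universal single-copy genes.
2. Compare values and best-hit taxa within each season.
3. Recompute using lineages all subunits support.
4. Report any remaining spread, provisionally preferring its taxonomically plausible lower end.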